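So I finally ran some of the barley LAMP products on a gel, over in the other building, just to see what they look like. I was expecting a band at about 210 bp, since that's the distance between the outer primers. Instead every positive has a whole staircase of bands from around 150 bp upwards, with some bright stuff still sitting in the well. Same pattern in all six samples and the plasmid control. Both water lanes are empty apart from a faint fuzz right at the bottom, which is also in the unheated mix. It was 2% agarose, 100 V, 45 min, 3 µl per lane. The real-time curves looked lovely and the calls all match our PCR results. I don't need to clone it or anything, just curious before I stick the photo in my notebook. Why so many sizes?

That staircase is exactly what successful LAMP looks like. The reaction builds molecules containing different numbers of linked copies of the target, so you get a ladder where PCR would give one band.

1. The outer primers don't set the product size. F3 and B3 mainly displace strands at the start. The structure that actually amplifies is a dumbbell spanning F2 to B2, plus the tails added by FIP and BIP, so a first band around 150 bp is reasonable and you needn't expect one at 210.

2. The steps come from repeated copying. The dumbbell's ends fold back and prime their own extension, while fresh inner primers bind the loops and displace earlier strands. This makes progressively longer chains of alternately inverted repeats, and your gel catches many stages at once. Their folded shapes also mean that sizes read against a linear marker are only approximate.

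3. The bright material in the wells is the largest product. Long molecules with many loops, often called cauliflower structures, barely enter 2% agarose.

4. The fuzz at the bottom is primers. It is in the unheated mix too, so it didn't need amplification to appear, and LAMP uses enough long primers to show up on a gel.

The same pattern in all six samples and the plasmid, together with empty water lanes and matching PCR calls, is good evidence that you are amplifying the intended target. There is nothing to fix or repeat.

Running it in the other building was a good move, because opened LAMP tubes are a potent source of carryover. Leave the products and any racks or pipettes you used over there, and wear fresh gloves and a different lab coat for your next setup.

For the notebook, you could write: "Characteristic LAMP ladder of stem-loop concatemers in all six samples and plasmid control; unincorporated primers only in water controls."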